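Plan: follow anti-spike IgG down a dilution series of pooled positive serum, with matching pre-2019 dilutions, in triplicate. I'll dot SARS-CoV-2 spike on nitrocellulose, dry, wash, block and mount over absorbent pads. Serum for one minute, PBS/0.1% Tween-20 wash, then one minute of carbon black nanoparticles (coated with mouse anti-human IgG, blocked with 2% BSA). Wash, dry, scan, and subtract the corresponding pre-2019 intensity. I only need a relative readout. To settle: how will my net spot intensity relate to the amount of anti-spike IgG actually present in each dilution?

The scanner responds to carbon retained in the spot. That depends on how much human IgG binds during a minute of flow and how many particles it then captures. While bound IgG is sparse, more antibody gives roughly proportionally more carbon. At higher levels, antigen sites fill, bulky particles crowd each other, and an already dark spot darkens little further.

Other IgG could give the same signal, either by sticking nonspecifically or by cross-reacting after seasonal coronavirus infections. If no specific antibody were present, the positive pool should resemble the pre-2019 series, with faint spots fading on dilution and net values near zero. Matched subtraction is therefore appropriate, although the pools need not have identical backgrounds. To reverse the trend, the control spot would have to keep darkening substantially after the positive spot had saturated. With blocking and a Tween wash, any such effect is likely to be small and confined to nearly neat serum, where the raw control intensities would reveal it.

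Signal could also be hidden if the large excess of unrelated IgG occupied the anti-human antibody on the particles, producing a hook. Here, however, serum is drawn into the pads and washed through before the particles arrive. A substantial amount would have to remain or flow back to neutralize them, which is unlikely while the pads retain spare capacity.

Net intensity should therefore rise with anti-spike IgG along a saturating curve: near zero at extreme dilution, approximately proportional over a limited low range, and flattening at high concentration. Against log concentration it will look sigmoidal. The plan supports a relative readout on the rising portion, but twice the intensity does not generally mean twice the antibody. Fold differences should be read from the dilutions giving equal net intensity, excluding the plateau.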